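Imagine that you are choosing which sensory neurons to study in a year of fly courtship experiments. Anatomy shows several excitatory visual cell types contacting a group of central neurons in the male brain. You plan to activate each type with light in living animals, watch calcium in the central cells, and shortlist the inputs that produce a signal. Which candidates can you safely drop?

Silence alone eliminates none of them. Inhibition completely masks the calcium response in the male LC10a-to-aDN pathway, and it could do the same to yours. Give each silent preparation 15 minutes in 150–300 µM picrotoxin with 50 µM CGP54626, provided the input doesn't use the inhibitory receptors these block. Leave the drugs on, stimulate again, and watch the contacted dendrites. Spontaneous events can fool you, so demand responses that track the light and are lacking in vehicle controls and drugged flies reared without retinal. Make your shortlist only after that retest.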